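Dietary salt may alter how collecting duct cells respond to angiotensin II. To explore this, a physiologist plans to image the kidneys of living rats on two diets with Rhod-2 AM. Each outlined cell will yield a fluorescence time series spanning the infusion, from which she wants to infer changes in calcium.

Load by tubular or interstitial micropuncture, starting with 100–200 µM dye and a 30-minute wait. Measured brightness is background plus dye content times a calcium-dependent factor. With almost no dye, traces therefore stay flat whatever calcium does. Subcapsular delivery leaves collecting ducts in that state, even with export blocked. This rests on qualitative mouse evidence, so verify cytoplasmic staining in rats.

Subtracting background and dividing by between-peak fluorescence cancels dye content but preserves spontaneous peaks of about threefold. Hence, compare mean signal and peak rate across equal pre-infusion and post-infusion windows, against vehicle.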